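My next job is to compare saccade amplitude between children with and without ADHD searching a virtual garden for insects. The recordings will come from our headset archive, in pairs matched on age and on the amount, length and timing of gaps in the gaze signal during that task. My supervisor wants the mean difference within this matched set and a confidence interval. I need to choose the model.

The thing I'd normally watch for is one group losing more samples than the other. In this sort of search task, an amplitude difference can go from significant to inconclusive when unequal loss is taken into account, even though most recordings are about 99% complete or better. With such an imbalance I would report fits with and without percent invalid samples.

These pairs, though, will be matched on how much signal is missing and on how the gaps fall, in the very task I'm analyzing. That is much stronger than everyone simply clearing a cutoff. Neither group will be more exposed to gaps, so the imbalance that calls for a second fit is absent.

The ordinary analysis will do. I'll calculate each child's mean amplitude, subtract the control's value from the ADHD child's value in every pair, and estimate the average difference with a paired t interval. I'll describe the matching in the methods and report that comparison without a loss covariate.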